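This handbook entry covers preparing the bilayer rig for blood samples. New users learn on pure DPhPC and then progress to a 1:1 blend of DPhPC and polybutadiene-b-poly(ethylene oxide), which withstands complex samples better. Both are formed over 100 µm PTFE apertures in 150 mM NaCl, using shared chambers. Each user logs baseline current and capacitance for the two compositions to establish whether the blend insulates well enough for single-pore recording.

1. Take a chamber and film that carry no silicone residue. Shared equipment may have been treated with hexadecane/silicone oil, which works for DPhPC but is reported to make the blend leak. A chamber that sealed perfectly during your training may therefore be unsuitable now.
2. Use only 4% v/v hexadecane in pentane on the aperture. This is the most important choice in the procedure, because the oil stays behind to support the membrane. Hexadecane suits both compositions, so use it for the lipid reference as well. Matching treatments make a fair comparison only when both membranes tolerate them.
3. Leave the drop for about two minutes so that its pentane can escape.
4. Pipette in the buffer and then the blend, dissolved at 5 mg/mL in pentane. Move the liquid level down and up across the opening to bring the monolayers together. Allow five to ten minutes for the membrane to stabilize.
5. Log the capacitance, because low current alone cannot distinguish a thin membrane from a plug of oil.
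6. Log G = [I(V) − I(0)]/V from steady readings before introducing pores. Subtracting the zero-voltage reading removes the offset. Our rule of thumb is less than 0.1 nS, equivalent to 10 pA at 100 mV.
7. If the blend fails, trace which oils have touched the film. Repeated folding will not remove them. Run each composition with each pretreatment on several independent membranes, since a leak restricted to the blend with silicone oil distinguishes incompatibility from faulty polymer.
8. Verify pore conductance before adding blood, because a pore with several oligomeric forms may preferentially insert as a smaller one in the blend.

The oil restriction rests on a qualitative observation with one short copolymer under conditions like ours. Repeat step 7 whenever you change polymer, ratio or buffer. People working solely with DPhPC may continue using silicone oil in their own labeled chambers.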